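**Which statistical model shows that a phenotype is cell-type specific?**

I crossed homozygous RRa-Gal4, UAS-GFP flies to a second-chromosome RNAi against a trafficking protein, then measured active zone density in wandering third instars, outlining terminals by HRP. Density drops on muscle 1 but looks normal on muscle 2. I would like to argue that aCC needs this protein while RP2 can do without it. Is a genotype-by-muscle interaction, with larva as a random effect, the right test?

That model can compare the muscles, but your conclusion also requires knockdown in both neurons, and your cross may barely target RP2. All its offspring have a single driver-GFP chromosome. By third instar, one copy generally labels just aCC on muscle 1, whereas RP2 terminals on muscles 2, 9 and 10 appear with two. You could get your result even if both cells need the protein equally.

Open your GFP channel first and tally labeled terminals by muscle. Labs have had mixed experiences with this driver, so your own images matter. If muscle 2 is HRP-positive but GFP-negative, report an aCC phenotype and leave RP2 unresolved. Don't call RP2 untouched, since weak or earlier Gal4 activity remains possible.

To test your claim, use double balancers to make flies homozygous for both the RNAi and the driver-GFP chromosome, and mate them to your driver stock. Compare the offspring with controls that also have two driver copies. Verify RP2 labeling and protein loss in each neuron, measure only boutons traceable to each, and then fit your interaction.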